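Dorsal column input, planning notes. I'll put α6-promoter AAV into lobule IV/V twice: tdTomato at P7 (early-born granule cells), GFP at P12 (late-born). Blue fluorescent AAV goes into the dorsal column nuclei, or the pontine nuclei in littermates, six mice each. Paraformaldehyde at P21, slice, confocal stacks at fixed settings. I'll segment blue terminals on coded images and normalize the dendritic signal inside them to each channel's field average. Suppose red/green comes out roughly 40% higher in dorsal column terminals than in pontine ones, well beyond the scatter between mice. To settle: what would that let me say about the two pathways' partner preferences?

The first consideration is that tdTomato and GFP may differ in brightness, fixation tolerance and dendritic filling, and tdTomato has five more days to accumulate. These differences could substantially affect a raw ratio. However, dividing by each channel's field average removes overall scaling, and any remaining bias towards dendritic claws applies to both pathways and cancels in their comparison. To create a 40% difference, the proteins would have to behave differently according to which mossy fibre a dendrite contacts, which is unlikely for freely diffusing reporters.

A second possibility is that the pathways end in territories with different red and green labelling. Field normalization removes regional differences, leaving only gradients within a field, such as depth in the granular layer. Granule cell birth cohorts are broadly intermingled there, so such gradients are unlikely to explain the whole effect. Comparing terminals at similar depths in the existing stacks would show any contribution.

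The result would support a relative partner preference: in lobule IV/V at P21, dorsal column terminals are more associated with dendrites of the early, P7-labelled cohort, relative to the P12-labelled cohort, than pontine terminals are. Equivalently, pontine terminals lean more towards the late cohort. The contrast alone does not establish whether one pathway or both depart from random sampling. The 40% describes relative dendritic fluorescence, a reasonable anatomical proxy for partnership, and should not be reported as 40% more synapses or stronger transmission.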